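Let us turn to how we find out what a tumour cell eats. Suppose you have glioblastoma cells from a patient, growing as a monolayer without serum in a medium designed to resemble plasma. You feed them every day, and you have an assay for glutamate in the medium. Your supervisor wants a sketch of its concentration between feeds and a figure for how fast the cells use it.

Cultures like these can strip the medium of glutamate in about three hours. There is only around 100 micromolar to begin with, and the cells resemble astrocytes, with a high-affinity transporter to bring it in and glutamine synthetase to convert it.

So your provisional sketch starts at 100, passes through a guessed 30 to 60 at one hour, and lies along the assay floor from hour three. That leaves twenty-one hours with next to nothing. Join the fresh and day-old values with a ruler, and you invent most of a day's exposure while understating the rate about eightfold or more. Your endpoint has simply measured the size of the meal.

Laboratories disagree on this, and sparse cultures or spheroids may behave differently, so test your sketch. Sample at feeding, at thirty minutes, and at one, two, three, six and twenty-four hours. Take the slope of the initial straight stretch, correct it using wells without cells, multiply by volume and divide by protein. With micromolar per hour, millilitres and milligrams, you get nanomoles per hour per milligram.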